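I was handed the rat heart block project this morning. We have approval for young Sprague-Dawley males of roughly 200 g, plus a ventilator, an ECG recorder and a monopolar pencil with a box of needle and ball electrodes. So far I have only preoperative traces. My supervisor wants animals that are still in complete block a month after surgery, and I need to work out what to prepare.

My instinct is to pick a needle, since the target is below the surface. But once energized it would tend to cling to the muscle, and pulling it free could open a fatal tear. I don't need that depth, because a surface burn can give durable block. The ball electrodes need measuring, too. Anything around 2 mm is likely to brush the aorta and bleed the rat out.

So my first task is to make a tip: 3 cm of 0.8 mm wire, polished to a dome and secured with insulating tape.

I'll go in on the right between ribs three and four, sweep the auricle back with a pointed cotton swab, and just touch the myocardium between fat pad and aorta, staying off the vessel. I'll start with coagulation at 20 W for 5 seconds, wait a minute, and repeat once only if block is absent. Each rat then gets two hours of close watching.

Reports from other labs disagree, so I must test this here. My pilot score will be rats blocked at four weeks divided by all rats operated on. If any bleed, I'll inspect tip width, polish and aortic clearance first.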